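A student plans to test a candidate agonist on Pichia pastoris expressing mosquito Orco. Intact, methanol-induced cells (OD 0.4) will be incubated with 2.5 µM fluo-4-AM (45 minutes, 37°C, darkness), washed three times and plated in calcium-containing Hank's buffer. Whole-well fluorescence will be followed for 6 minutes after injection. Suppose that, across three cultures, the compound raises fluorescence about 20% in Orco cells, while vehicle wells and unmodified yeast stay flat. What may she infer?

Let's start with the dye, since yeast walls, weak ester cleavage and efflux pumps can all make loading poor. That would push us toward a flat trace, yet we have a reproducible 20% rise. Any dye remaining outside is either uncleaved and barely responsive or already saturated by the calcium in Hank's buffer, so it mostly adds steady background. Loading was evidently sufficient.

Next we ask whether our comparisons cancel the other effects. Vehicle wells cover solvent and injection, while unmodified yeast given the compound cover its own fluorescence and general membrane damage. Could the strains differ in something besides Orco activity? Expression might make cells more fragile, or the controls might load less dye. We would need a nonspecific effect that is clear in one strain and entirely absent in the other, though. Provided both were induced and loaded alike, that is less likely than opening of the calcium-permeable channel we introduced.

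She may therefore infer that the compound produces an Orco-dependent calcium rise, consistent with agonist activity at this concentration. We cannot turn the 20% into potency, a calcium concentration or proof of direct binding. A concentration series, an Orco antagonist and calcium-free buffer would be the natural next steps.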